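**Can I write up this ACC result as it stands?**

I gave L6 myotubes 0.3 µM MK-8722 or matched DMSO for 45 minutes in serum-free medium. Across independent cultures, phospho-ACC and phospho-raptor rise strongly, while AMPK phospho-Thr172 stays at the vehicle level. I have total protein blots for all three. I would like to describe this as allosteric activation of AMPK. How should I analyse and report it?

**Best answer:** Divide each phospho signal by its corresponding total protein signal, then compare drug with vehicle using the independent cultures as your replicates. Make sure the bands are within the detector's linear range, and plot the individual values with the effect size and its uncertainty. Your interpretation is reasonable.

Attribution gets difficult when MK-8722 is used at several micromolar. AMP sensing can then contribute, and towards 10 µM the compound can depress respiration, so part of the apparent drug response comes from energy stress. The usual hint is that Thr172 phosphorylation keeps growing after ACC has levelled off.

You used 0.3 µM for a short incubation, comfortably below that range. Strong substrate bands with unchanged Thr172 are just what direct activation should produce, because binding makes the kinase more active without requiring extra phosphorylation at that site. There is no reason to change the dose or build extra cell lines for this claim. State the concentration, time and medium in the legend, and show all three blots.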